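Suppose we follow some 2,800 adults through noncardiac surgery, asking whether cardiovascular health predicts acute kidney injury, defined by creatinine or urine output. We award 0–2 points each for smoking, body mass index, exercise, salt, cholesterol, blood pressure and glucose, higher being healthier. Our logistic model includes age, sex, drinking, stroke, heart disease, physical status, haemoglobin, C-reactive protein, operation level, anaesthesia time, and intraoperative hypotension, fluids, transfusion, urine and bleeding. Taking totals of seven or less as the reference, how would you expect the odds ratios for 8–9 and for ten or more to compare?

Creatinine responds to filtration, but also to muscle mass and dilution, while urine output responds to fluids and stress hormones. Comparing creatinine with each patient's baseline and adjusting for fluids limits these effects. A weight-based urine threshold can overdiagnose heavier patients, but body mass index supplies only two of fourteen points, so this is unlikely to create a whole gradient. If cardiovascular health were unrelated to injury, both odds ratios should lie near one, particularly using creatinine alone.

Background differences could also survive adjustment, notably baseline kidney function, which is absent from the model. However, erasing a substantial association would require a strong, unevenly distributed factor beyond age, physical status and surgical severity. Reduced renal reserve is also partly how hypertension, diabetes and smoking raise risk, so it affects causal interpretation more than prediction.

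Both odds ratios should therefore fall below one, with ten or more lower than 8–9. Rough illustrative values are 0.7–0.8 for 8–9 and 0.4–0.6 for ten or more, although their confidence intervals may overlap. This would indicate progressively lower odds of kidney injury with better cardiovascular health.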